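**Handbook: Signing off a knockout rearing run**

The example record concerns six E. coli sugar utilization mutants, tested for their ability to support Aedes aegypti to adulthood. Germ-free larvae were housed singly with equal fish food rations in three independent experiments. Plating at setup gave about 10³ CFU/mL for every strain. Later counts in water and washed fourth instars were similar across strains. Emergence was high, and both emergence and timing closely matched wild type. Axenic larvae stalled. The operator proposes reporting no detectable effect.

Larvae digest bacteria, so cells added at setup are also food. Around 10⁸ CFU/mL, a defective mutant can look normal, probably because those cells carry nutrients from rich medium. This run began at 10³ CFU/mL, which makes that contribution negligible. The ordinary reading stands.

1. Accept the run without repeating it at another dose. Nearly all bacterial biomass was produced on the larval diet, and there is no defect for a larger inoculum to rescue.
2. File the control results and colony counts. They show that development depended on bacteria and that the mutants grew and colonized.
3. Fit a binomial mixed model to adulthood, with strain as a fixed effect and experiment as a random effect. Each larva has a yes-or-no outcome, and larvae from one experiment share conditions.
4. Tabulate development time, stalled larvae and pupal deaths, because emergence alone does not describe delays or the stage of failure.
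5. Report no detectable effect, as proposed. Give the diet, dose and confidence intervals so that readers know the conditions tested and how large an effect remains possible.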